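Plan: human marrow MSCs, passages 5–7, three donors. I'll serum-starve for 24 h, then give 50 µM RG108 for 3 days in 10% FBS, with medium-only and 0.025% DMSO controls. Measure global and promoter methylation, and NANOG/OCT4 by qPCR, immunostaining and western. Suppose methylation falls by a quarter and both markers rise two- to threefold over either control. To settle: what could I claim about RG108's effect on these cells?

Could toxicity or selection explain this? RG108 inhibits DNA methyltransferases without being incorporated into DNA, and 50 µM for three days is normally well tolerated. Slower division would limit passive demethylation, working against the observed fall. Selecting survivors with a quarter less global methylation would need heavy, obvious cell loss and a markedly hypomethylated starting subpopulation in all three donors, which is implausible. The DMSO control covers the solvent.

I could claim that, under these conditions, RG108 lowers DNA methylation by about 25% and raises NANOG and OCT4 expression two- to threefold in marrow MSCs. That is consistent with demethylation easing repression of these genes, without implying that the cells become pluripotent.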